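The buffer in which new RNA-making enzymes are usually screened is slightly alkaline, because that suits T7, the standard enzyme. Some newcomers work best in mild acid, and only within a narrow range. Screen them in T7's buffer and you may throw away a good producer.

Now take sensors that detect a molecule when a DNA strand binds it and changes shape. At certain temperatures the signal disappears although binding continues, probably because the free strand is already folded differently. In both cases, one test condition makes a capable candidate look poor.

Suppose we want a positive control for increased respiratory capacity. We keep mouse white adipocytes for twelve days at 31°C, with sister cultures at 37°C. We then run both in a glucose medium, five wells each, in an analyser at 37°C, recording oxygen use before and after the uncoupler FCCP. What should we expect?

Notice that cells with different histories meet at a setting native to only one group. Whichever candidate is further from its working range risks being underrated. Our 37°C corresponds to T7's buffer, and the cool-adapted cells to the acid-loving enzyme, so we could discard a perfectly good positive control.

The analogy won't tell you which reading suffers. That you have to know, and what limits it remains unexplained. Expect basal respiration about 2.5 times that of controls at either assay temperature. The higher FCCP-stimulated maximum, however, is evident at 31°C and can vanish at 37°C. Equal maxima there show neither unchanged capacity nor a reserve lost through adaptation.

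So run both groups at both temperatures. Equilibrate for about 90 minutes without CO2, titrate FCCP in each condition starting from 1 µM, subtract the rate left after rotenone and antimycin, and normalize to DNA. Then compare the groups within each temperature before you judge your control.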